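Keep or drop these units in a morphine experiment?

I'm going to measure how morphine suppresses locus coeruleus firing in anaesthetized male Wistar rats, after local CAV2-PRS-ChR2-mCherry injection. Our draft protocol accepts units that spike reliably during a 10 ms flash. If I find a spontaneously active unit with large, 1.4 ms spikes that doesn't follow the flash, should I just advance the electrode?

Your only test lasts 10 ms, which is too short for some opsin-expressing neurons in this nucleus. Criteria like yours discard around a third to a half of light-excited units, though few cells underlie that estimate.

Stay on the unit, since its firing and waveform fit the locus coeruleus. Before giving morphine, apply 1 s pulses, starting at 20 mW and 445 nm, and look for firing above baseline. Then try 5–100 ms pulses to see whether it locks and how much light it needs. A slow rise earns only provisional tagging because it doesn't prove direct activation. Confirm noradrenergic-specific expression with dopamine β-hydroxylase staining.

Experience is mixed across labs, so check in slices from your injected rats that long pulses excite mCherry-positive cells only. Should negative neighbours be excited too, report slow units separately. I'd expect the neighbours not to be excited, in which case include your unit in the morphine analysis whenever the 1 s pulse raises its rate, and list its required pulse length.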